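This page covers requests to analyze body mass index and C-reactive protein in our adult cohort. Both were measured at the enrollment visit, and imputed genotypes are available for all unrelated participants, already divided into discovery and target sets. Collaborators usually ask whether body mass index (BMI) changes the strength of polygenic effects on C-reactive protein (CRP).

1. Train additive and BMI-interaction scores for CRP (S_add, S_int) and an additive BMI score (S_BMI) in discovery. Confirm that S_BMI predicts target BMI, because power depends on it.
2. In the target set, fit CRP ~ S_add + BMI + S_int + **S_int×S_BMI** + covariates, and test the product. Keep measured BMI outside it: if CRP modifies genetic effects on BMI, that product would contain CRP itself, a bias that robust standard errors cannot remove.
3. Swap the traits and repeat, correcting for both tests, because one significant direction persuades only if the other had reasonable power.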